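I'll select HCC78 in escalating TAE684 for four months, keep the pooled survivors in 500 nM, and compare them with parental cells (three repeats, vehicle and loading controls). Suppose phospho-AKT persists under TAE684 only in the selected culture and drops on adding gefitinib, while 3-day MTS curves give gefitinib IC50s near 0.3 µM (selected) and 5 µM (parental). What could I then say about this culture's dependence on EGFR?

TAE684 removes phospho-AKT in the parental cells but not in the selected culture, so the survivors have another way to sustain that signal. Its loss on adding gefitinib points to EGFR as the source.

The main question is whether gefitinib is acting on target. An IC50 near 5 µM could well reflect other kinases or general toxicity, but 0.3 µM is in the range where it inhibits cellular EGFR fairly selectively. The roughly 17-fold shift is far beyond ordinary MTS variation, and it agrees with the blot, an independent readout. MTS combines slower growth with cell death, so the dependence concerns viable cell yield. The survivors are pooled, which suits a claim about the culture as a whole, and a small sensitive minority could not halve the total signal.

I could say that the selected culture, as maintained in TAE684, has become substantially more dependent on EGFR activity for growth or survival than the parental line, with EGFR sustaining AKT signalling when ROS1 is inhibited. That supports EGFR bypass as a resistance mechanism in this culture.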